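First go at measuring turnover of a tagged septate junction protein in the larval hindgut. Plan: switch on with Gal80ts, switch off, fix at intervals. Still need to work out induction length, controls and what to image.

I'll start with byn-GAL4 and tub-Gal80ts, rear at 18 °C, and pulse for 12 hours at 29 °C in late second instar to leave time for the chase. First I'll pilot 6, 12 and 24 hours and choose the shortest giving even junctional signal. Very short pulses may show only scattered cells with protein still in the ER and Golgi.

Back at 18 °C, I'll fix about ten guts at 0, 12, 24, 48 and 72 hours. Signal may rise at first because Gal80ts recovers gradually and mRNA lingers, so I'll fit decay from after the peak, ideally confirming shutoff by qPCR. Core septate junction proteins can be very stable, so little loss is plausible.

Controls will be unshifted siblings for leakiness, continuously induced larvae for maximum signal, and driver-only larvae for background.

I'll take stacks of the same region of the large intestine at fixed, unsaturated settings, co-staining for Coracle to mask the junctions and measuring cytoplasmic signal separately. These cells grow without dividing, so I need total junctional signal per cell to avoid mistaking dilution for loss. Each larva counts as one replicate, across three independent crosses.

This gives an apparent half-life for overexpressed protein at 18 °C. FRAP on an endogenous GFP tag is better for exchange within the junction, and a photoconvertible tag would avoid the slow shutoff.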